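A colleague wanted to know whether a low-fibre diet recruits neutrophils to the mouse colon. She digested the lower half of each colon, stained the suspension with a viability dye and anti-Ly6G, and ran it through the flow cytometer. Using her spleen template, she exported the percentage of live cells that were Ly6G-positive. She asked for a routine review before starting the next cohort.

This gate cannot be read as neutrophils. Her digest contains distal colonocytes, which carry Ly6G even in uninflamed mice, whereas proximal epithelium largely lacks it. Differences in epithelial recovery could therefore pass for a diet effect. An isotype control would miss this because the binding is specific.

For the next cohort, she should first gate out EpCAM-positive events, then select CD45-positive, CD11b-positive cells and confirm neutrophil identity with an independent marker, such as intracellular neutrophil elastase. Plotting Ly6G against EpCAM in a healthy distal digest will show whether her clone detects the epithelium.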